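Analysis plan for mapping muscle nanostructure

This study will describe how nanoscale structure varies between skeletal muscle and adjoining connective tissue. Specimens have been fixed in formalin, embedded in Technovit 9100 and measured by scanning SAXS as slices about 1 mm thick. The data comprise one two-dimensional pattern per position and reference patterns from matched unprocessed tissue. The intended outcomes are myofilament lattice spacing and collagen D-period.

Standard practice fits peaks at native positions and trusts sturdy collagen to persist. Here that could miss surviving muscle peaks and fit collagen peaks that embedding has eliminated.

We will instead divide the reference muscle positions by 0.7, refine them on summed equatorial data, and fit two Gaussians plus background per pixel with wide bounds. Collagen fitting will require visible orders at q = 2πn/D, for D near 64–67 nm, in summed meridional data. Their absence will not be scored as collagen loss. Because supporting evidence is scant, we will check both expectations against our references first.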